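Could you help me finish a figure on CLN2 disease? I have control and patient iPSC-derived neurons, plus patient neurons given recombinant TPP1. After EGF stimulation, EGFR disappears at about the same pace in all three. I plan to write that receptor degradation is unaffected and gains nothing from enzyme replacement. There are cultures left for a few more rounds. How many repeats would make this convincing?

Spend those cultures on a receptor that enters differently, because repeating EGFR cannot reveal a defect confined to other cargo. Try the coxsackievirus and adenovirus receptor (CAR), which uses lipid rafts.

In all three neuronal groups, bind canine adenovirus type 2 fiber knob protein at 200 ng/mL for 15 minutes at 4°C. Chase without ligand at 37°C for 0, 0.5 and 2 hours, adjusting until controls lose CAR. Compare CAR/actin relative to baseline. Persistence that TPP1 reverses would overturn both conclusions. The precedent is slim and comes from another disease, so either outcome is possible.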